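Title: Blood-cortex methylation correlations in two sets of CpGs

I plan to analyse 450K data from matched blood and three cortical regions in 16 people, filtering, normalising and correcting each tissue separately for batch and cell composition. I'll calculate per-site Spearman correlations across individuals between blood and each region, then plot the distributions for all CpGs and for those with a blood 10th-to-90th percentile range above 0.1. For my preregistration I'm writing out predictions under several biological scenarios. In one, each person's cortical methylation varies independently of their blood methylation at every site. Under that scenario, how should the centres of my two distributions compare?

Let's take one CpG. Under independence, every ordering of the 16 cortical values against the blood values is equally likely, so Spearman's correlation is symmetric about zero, with a standard deviation of about 0.26. Selecting on blood range tells us nothing about cortical ranks, so that remains true in our variable subset.

Could the probes themselves link the tissues? They respond to sequence as well as bisulphite-converted methylation, so a SNP could produce matching signals in blood and brain, particularly among variable sites. But these probes would have to form a sizeable fraction of the set to move its median much, which is unlikely after standard SNP filtering.

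We should also consider conversion plates, chips and their correction. If donors share batches across tissues, leftover technical effects could correlate, but they would need a consistent direction across many sites. Correcting each tissue separately reduces those effects without passing methylation values between tissues. Regressing out similar covariates can widen the null distribution, but does not shift independent residuals towards positive correlation.

We should therefore preregister that both distributions will centre on approximately zero for all three regions, with no systematic rightward shift for the variable CpGs.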